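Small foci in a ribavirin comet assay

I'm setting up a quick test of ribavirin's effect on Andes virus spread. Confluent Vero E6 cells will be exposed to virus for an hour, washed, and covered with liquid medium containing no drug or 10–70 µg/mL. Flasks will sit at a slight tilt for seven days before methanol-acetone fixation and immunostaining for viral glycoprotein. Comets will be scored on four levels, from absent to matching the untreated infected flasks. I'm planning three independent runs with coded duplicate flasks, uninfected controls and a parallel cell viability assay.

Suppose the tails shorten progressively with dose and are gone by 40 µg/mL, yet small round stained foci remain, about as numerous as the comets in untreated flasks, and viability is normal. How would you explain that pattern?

Ribavirin is inhibiting the production and onward spread of infectious virus in a dose-dependent way, while leaving the number of initial infections essentially unchanged.

Each comet begins with a cell infected during the first hour. Under liquid medium, its progeny are carried along by gentle currents in the tilted flask and infect cells downstream, forming the tail. The head marks the original infection, and the tail depends on enough infectious virus being released to establish new ones.

Because you add the drug after adsorption and washing, every flask starts with about the same number of infected cells. Ribavirin acts inside the cell on viral RNA synthesis and the quality of the resulting genomes, so increasing doses leave fewer infectious progeny to seed a tail. By 40 µg/mL, too few secondary infections develop at a distance to be visible. Residual replication still produces stainable glycoprotein and allows limited spread to immediate neighbours, leaving a small round focus where each comet would have been. The matching counts fit this well, and they argue against the foci being a rare resistant subpopulation. Normal viability makes loss of healthy host cells an unlikely explanation.

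A four-level visual score is a coarse stand-in for infectious yield, but could that mislead you here? It would matter if you wanted a precise inhibitory concentration, for which you would titrate the supernatants. It could hardly create an orderly progression from full tails to none in coded flasks over three runs, and distinguishing a comet from a round spot requires no fine measurement.

The remaining foci are therefore the original infection sites, held to local growth. At 40 µg/mL, ribavirin prevents visible long-range spread without abolishing infection.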